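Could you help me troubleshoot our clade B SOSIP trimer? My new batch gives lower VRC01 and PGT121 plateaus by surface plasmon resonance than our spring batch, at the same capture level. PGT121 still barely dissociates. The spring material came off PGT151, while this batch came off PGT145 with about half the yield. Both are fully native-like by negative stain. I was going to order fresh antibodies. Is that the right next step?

The halved yield after changing columns stands out. PGT145 may be retaining a subset of glycoforms, and those trimers can bind less antibody far from the apex while looking perfectly native. Fresh antibodies would not fix that. Run a single supernatant in parallel over PGT145, PGT151 and the less selective 2G12, then size-purify identically. Test all the main epitope clusters at matched capture, judging plateaus separately from dissociation. Evidence across genotypes is thin, so let this comparison decide. If the loss follows PGT145, use whichever column preserves your CD4-site and V3-glycan binding.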